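"No collagen peaks, so this muscle must be diseased." That is an easy mistake when reading X-ray scattering from tissue set in Technovit 9100 resin. Embedding itself can abolish those peaks, though nobody knows how, while the muscle filaments go on scattering. The survival of one signal cannot vouch for another.

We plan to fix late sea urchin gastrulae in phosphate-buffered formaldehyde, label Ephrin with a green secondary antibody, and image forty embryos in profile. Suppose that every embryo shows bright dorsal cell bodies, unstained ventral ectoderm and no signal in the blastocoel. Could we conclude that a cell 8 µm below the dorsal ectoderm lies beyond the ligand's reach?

Both arguments rely on something being absent after chemical treatment. If the treatment causes the absence, it will do so in every replicate.

| Role | Muscle | Embryo |
|---|---|---|
| Treatment | Resin embedding | Routine fixation |
| Reassuring survivor | Filament peaks | Stained cell bodies |
| Missing feature | Collagen peaks | Basal projections |
| False inference | No collagen | No ligand at a distance |

The match is one of logic, and what disappears must be learned for each system. In these embryos it is the cytonemes, projections up to 15 µm long that bear most Ephrin signal. The result would identify the expressing tissue, but a cell 8 µm away could well be within reach.

Ordinary buffered formaldehyde, seawater formaldehyde and methanol all lose cytonemes. Preserve them by fixing for 20 minutes in PEM, starting with 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Use at least 20 volumes on drained embryos. Then image at least 15 µm into the blastocoel, checking that Ephrin-positive threads also contain actin.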